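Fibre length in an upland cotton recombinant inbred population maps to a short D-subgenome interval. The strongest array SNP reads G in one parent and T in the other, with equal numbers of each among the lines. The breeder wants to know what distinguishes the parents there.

A probe reports whatever it binds. If one parent lacks the D segment, its call may come from the A homoeologue. Half the lines inherit that state, so equal classes cannot prove two D alleles exist. Strictly D-specific neighbours would fail in those same lines and be discarded. It follows that you should retrieve them and look for shared, contiguous failure before comparing alleles. Because this cross-binding is only inferred, also sequence a parental amplicon common to both subgenomes. At bases distinguishing them, mixed peaks indicate both copies, and A-subgenome peaks alone suggest loss.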